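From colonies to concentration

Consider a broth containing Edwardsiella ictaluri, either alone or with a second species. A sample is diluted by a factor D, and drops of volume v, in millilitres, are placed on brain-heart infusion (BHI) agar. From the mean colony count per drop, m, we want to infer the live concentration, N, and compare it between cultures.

Supplement every counting plate with 100 U/mL bovine liver catalase, added at 45–50 °C. The reason follows from m = pNv/D, where p is the probability that a live cell yields a countable colony. The usual estimate, mD/v, therefore measures pN.

On plain BHI, this organism can form patches while isolated cells apparently fail, so p cannot be assumed constant or near one. Catalase restores individual colonies.

Two equally poor media also give a recovery ratio of one, so selective agar needs a catalase-supplemented reference. Support is limited to one strain, so check yours on paired plates.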